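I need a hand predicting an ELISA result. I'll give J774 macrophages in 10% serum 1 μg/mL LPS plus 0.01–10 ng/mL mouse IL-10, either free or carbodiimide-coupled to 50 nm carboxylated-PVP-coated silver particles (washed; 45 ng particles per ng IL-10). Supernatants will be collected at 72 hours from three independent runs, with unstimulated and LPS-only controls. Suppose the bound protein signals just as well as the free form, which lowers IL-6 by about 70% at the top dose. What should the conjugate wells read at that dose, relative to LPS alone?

I first need the silver dose. At 10 ng/mL IL-10 and 45 ng of particles per ng, the top wells contain 450 ng/mL, or 0.45 μg/mL, of particles.

Could that kill enough macrophages to lower IL-6 by itself? Silver particles are taken up and release toxic ions, and 72 hours gives them time to act. However, substantial killing by coated particles of this size generally takes several to tens of μg/mL, roughly ten or more times this dose. Serum also binds released silver, and washing removes dissolved silver and leftover coupling reagent. Taking the reading from 30% down to 15% would require losing about half the secreting cells early, since much of the IL-6 accumulates in the first day. That seems unlikely here.

I also wonder whether the particles could adsorb IL-6 or disturb the ELISA. At this mass they offer very little surface, already coated with PVP, IL-10 and abundant serum protein. Any remaining particles are largely removed in the plate washes, so I expect negligible interference.

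Since the bound IL-10 signals as well as the free form, I expect the top-dose conjugate wells to read about 30% of the LPS-only IL-6 level, a reduction of about 70% and essentially the same as free IL-10. LPS plus matched particles without IL-10, with a viability reading, would document the carrier's contribution, and I expect those wells to be close to LPS alone.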